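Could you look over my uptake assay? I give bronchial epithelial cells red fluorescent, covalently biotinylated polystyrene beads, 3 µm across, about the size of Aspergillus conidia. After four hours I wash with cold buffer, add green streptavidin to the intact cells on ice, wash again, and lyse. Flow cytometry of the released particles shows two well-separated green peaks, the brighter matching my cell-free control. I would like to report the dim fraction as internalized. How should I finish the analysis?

Your reading is reasonable, so go ahead with it.

Exclusion staining goes wrong when a particle becomes hard to stain while it is still outside the cell. Living conidia can do this on epithelium. Their metabolism is suppressed and they bind little calcofluor, probably because germination stalls, so cell-free controls make external spores look internal. Uptake then has to be scored by position in confocal z-stacks with a host membrane label.

Your particles are plastic, with their biotin attached in advance. They have no metabolism to suppress and no wall that must develop before it stains. The separate peaks, with the bright one matching the control, fit that expectation.

1. Gate single beads by scatter and red fluorescence.
2. Put the green threshold in the valley between the peaks.
3. Calculate percent internalized as 100 × dim / (dim + bright).
4. Include the usual binding control kept on ice throughout, in which nearly all beads should be bright.
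5. Repeat on independent days, and report the result as a share of cell-associated beads, since washing removed the rest.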